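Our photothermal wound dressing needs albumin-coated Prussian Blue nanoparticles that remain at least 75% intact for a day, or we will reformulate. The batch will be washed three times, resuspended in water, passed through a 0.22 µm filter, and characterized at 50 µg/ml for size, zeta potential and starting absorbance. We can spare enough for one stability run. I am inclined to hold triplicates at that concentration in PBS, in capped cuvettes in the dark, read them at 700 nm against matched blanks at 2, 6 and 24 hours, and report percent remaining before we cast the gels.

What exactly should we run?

Reading at 700 nm is a sensible measure of intact Prussian Blue, since that band comes from the iron-cyanide framework and also drives the heating. Three washes should leave little free precursor to interfere, and filtration losses don't matter because the starting absorbance is taken afterwards. Settling could mimic degradation, but ordinary mixing before each reading deals with that.

My concern is what a pass in PBS would mean. A capped cuvette of buffer, apparently at room temperature, is a storage test, and it predicts performance only if the place of use is no harsher. Prussian Blue is attacked by hydroxide and by substances that bind iron, and warmth speeds both processes. Wound exudate is warm, often more alkaline than PBS, and contains proteins, citrate and lactate. Albumin keeps particles dispersed but is unlikely to exclude small ions, and a hydrated gel will admit them too. Phosphate may cause some loss by itself, yet the batch could still clear 75% on the bench and fall short in a wound. I am fairly confident that warmth and alkalinity will hurt, though less sure of the net effect of protein.

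Darkness troubles me less, assuming irradiation will be brief compared with the day spent soaking, although the result won't establish stability under repeated heating.

Spend the one run in simulated wound fluid instead of PBS, using sterile 50% serum in saline buffered to pH 8 with 50 mM HEPES, and hold it at 37 °C. Keep the triplicates at 50 µg/ml, capped and dark, with blanks of the same fluid incubated alongside. Read immediately after mixing and at 2, 6 and 24 hours, expressing each blank-corrected value against its own initial reading. Cast the gels if all three retain at least 75% at 24 hours, and otherwise reformulate.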